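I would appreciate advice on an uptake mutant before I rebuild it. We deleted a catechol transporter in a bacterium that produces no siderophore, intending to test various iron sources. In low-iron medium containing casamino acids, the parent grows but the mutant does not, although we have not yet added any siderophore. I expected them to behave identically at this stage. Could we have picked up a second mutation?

Test the medium before rebuilding. Commercial casamino acids can include catechol-like compounds that deliver iron through the very transporter you deleted, so adding no siderophore does not guarantee a ligand-free control. Culture both strains, washed, in base medium alone, with casamino acids, with 20 µM FeCl₃, and with both. If the supplement favors the parent and iron evens things out, confirm by complementation and switch to a validated hydrolysate-free medium. If iron fails to rescue, suspect another defect. Support so far comes from staphylococci, so let this check decide for your organism.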